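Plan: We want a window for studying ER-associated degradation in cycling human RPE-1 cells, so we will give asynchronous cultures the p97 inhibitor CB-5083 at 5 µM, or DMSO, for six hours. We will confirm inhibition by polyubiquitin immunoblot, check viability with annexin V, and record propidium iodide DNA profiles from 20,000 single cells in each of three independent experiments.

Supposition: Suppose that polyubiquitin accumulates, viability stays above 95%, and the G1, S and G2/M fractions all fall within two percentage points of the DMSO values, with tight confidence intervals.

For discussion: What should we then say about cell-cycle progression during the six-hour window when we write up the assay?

A propidium iodide profile tells us how many cells occupy each phase, and those numbers stay constant whenever entry and exit balance. They balance in a normally cycling culture, but also when every phase slows together or stops.

Six hours is long enough to exclude some possibilities. With an RPE-1 cycle of roughly twenty hours, something like a fifth of our cells should cross each boundary during treatment. A prompt block at mitosis alone would swell G2/M and drain G1, while a block at S entry alone would drain S. Either should far exceed two percentage points, so our tight intervals would argue against both, provided the controls were growing. An inactive compound is excluded by the polyubiquitin blot, and substantial death by annexin V.

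The concentration is what keeps a general slowdown plausible. At 5 µM we expect strong p97 inhibition, and once degradation of ER substrates is blocked, extra drug buys us little while it can still suppress the enzyme's other jobs. These include removing ubiquitinated proteins from chromatin during replication and mitosis. The resulting ER stress also reduces translation, which can deprive both G1 and G2 cells of cyclins. Stronger inhibition could therefore disturb the profile less than weaker inhibition would, because cells held in several phases never travel far enough to pile up at one checkpoint. Such cells could easily remain annexin negative for six hours.

We cannot tell from these measurements whether that has happened, but it is a serious possibility, and we can be sure that more events or replicates would not resolve it. A claim of continued cycling would need a measure of movement, such as labelling with EdU just before treatment and following those cells through division into G1.

We should therefore write that six hours of 5 µM CB-5083 caused polyubiquitin accumulation without appreciably changing viability or the distribution of DNA content. We should add that progression was not measured and that slowing or arrest across several phases remains compatible with the data, and we should not describe the treated cells as cycling.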